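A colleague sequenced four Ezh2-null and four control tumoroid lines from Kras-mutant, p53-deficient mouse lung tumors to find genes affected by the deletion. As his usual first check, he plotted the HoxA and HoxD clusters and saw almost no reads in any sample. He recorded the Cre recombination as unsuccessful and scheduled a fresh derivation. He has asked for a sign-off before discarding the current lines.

Keep the lines, because successful deletion would give this same plot. The Hox induction he expected is a monolayer response in this model and does not carry over to tumoroids or tumors. Without EZH2, tumoroids still hold H3K27me3 on Hox and other master-regulator promoters, which probably keeps the clusters shut.

He should judge the knockout by immunoblots for EZH2 and global H3K27me3. If those confirm it, he should label the Hox genes unexpressed, search his existing data for increased lung-lineage transcripts such as Foxp2, and map H3K27me3 to see whether those loci lost it.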